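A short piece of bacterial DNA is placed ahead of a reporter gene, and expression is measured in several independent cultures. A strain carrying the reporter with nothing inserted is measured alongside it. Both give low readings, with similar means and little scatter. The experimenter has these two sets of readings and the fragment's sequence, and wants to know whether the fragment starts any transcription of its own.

Begin with what produces each reading. The empty reporter gives its background, B0. The fusion gives promoter activity P plus the background with the fragment in place, B1. The usual subtraction therefore yields

fusion − empty = P + (B1 − B0).

This equals P only if insertion leaves background untouched. Yet inserted DNA can reduce upstream read-through, break a cryptic junction promoter, or change the message's stability or translation. If background drops by about P, a real promoter gives a difference of zero. Replication shrinks the scatter but leaves B1 − B0 in place.

Isolating P requires a construct that keeps B1 and loses P, which means the same fragment with its promoters disabled by the smallest possible change.

1. Find candidate −10 elements on both strands, ideally from mapped start sites.
2. Make one substitution in each. For sigma-70, use A to T at −11 or T to A at −7; other sigma factors need other changes. Preserve length, junctions and regulator sites. A −10 region shared by divergent promoters may lose both functions.
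3. If several promoters face the reporter, build each single mutant and one lacking them all. Only the last estimates B1, since removing one promoter can release its neighbor from interference.
4. Assay intact, mutant and empty constructs together in one host and medium.
5. Estimate P as the intact mean minus the fully inactivated mean. For independent cultures, SE = √(SE_intact² + SE_mutant²).

A reproducible drop shows activity even if the fusion equals the empty reporter. Confirm it by seeking an in vitro transcript of the predicted length that the mutation abolishes, though it may be faint. No drop means only that the tested elements showed no activity under these conditions.

Nothing in this derivation fixes the size or sign of B1 − B0, so measure it for each fragment. With only the original two readings, weak activity is unresolved.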